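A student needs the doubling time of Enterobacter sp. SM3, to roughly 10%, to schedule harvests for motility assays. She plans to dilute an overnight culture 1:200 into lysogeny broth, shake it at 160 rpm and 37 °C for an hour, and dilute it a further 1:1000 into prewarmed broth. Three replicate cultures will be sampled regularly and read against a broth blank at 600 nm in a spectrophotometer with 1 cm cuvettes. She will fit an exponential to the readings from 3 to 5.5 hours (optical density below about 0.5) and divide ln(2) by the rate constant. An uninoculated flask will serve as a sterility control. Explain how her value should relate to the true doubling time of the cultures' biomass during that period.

I start from what turbidity measurements assume. They work best on bacteria like E. coli, which grow as evenly suspended rods, have little pigment at 600 nm and scatter a fairly constant amount of light per unit mass. Enterobacter is a close relative with those same properties in shaken broth. Could clumping or the elongation associated with swarming spoil this? Swarming is a surface behaviour, and young, dilute, shaken cultures should stay dispersed. Optical density also follows mass better than cell number, so moderate size changes matter little. Over five or six doublings, scattering per unit mass would have to drift by roughly 40 to 50% to shift the slope by 10%, which is more than I expect.

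Next I wonder whether the window catches exponential growth. An overnight culture of a few billion cells per mL, diluted 200,000-fold overall, starts at roughly a few tens of thousands per mL. Assuming a doubling time near 25 minutes, I get several million per mL at three hours and a few hundred million at 5.5 hours, or an optical density running from around 0.01 to around 0.5. Lag will be long over, and stationary phase will still be ahead.

That leaves the two ends of the range. The earliest readings are near the instrument's floor, where a blank error of 0.002 is about 20% of the signal, and the latest may bend slightly as preferred nutrients and oxygen decline. Against a roughly fiftyfold rise, though, a 20% error at one end changes the slope by only about 5%, and the intermediate points reduce that further. Either effect would show on a logarithmic plot.

I therefore expect ln(2) divided by her fitted rate constant to match the true biomass doubling time over that period to within about 10%. She can use it to schedule harvests under the same conditions.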